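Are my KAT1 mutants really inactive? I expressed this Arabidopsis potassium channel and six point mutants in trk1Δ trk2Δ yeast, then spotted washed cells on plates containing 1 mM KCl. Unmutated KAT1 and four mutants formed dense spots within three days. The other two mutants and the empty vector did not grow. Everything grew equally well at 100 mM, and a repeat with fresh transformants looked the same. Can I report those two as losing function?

Yes, report that they fail to support potassium uptake in yeast under these conditions.

A blank spot at 1 mM is misleading when even the working channel cannot rescue there. That happens with full-length hERG, which opens on depolarisation and is probably mostly shut at yeast's very negative membrane potential. It needs selection just below the empty vector's growth threshold, around 5–10 mM KCl. Labs have had mixed results with that window, so anyone using it should check it by titrating both controls.

Your unmutated channel, however, grows densely at 1 mM while the vector does not. That fits KAT1 being an inward rectifier opened by hyperpolarisation, and it shows that your plates already separate working channels from absent ones. You have no reason to raise the potassium.

Present the 1 mM plates with both controls, alongside the 100 mM plates, which argue against toxicity or unhealthy cultures. Growth alone cannot tell you whether the two mutants fail to conduct, fold or reach the surface, so leave the mechanism open.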